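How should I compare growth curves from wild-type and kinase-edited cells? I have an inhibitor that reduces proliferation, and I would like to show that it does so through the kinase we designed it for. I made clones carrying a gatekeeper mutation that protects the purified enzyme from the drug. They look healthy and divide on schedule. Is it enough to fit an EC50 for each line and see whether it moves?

It may be enough if you get strong resistance specific to target inhibitors. A missing shift is harder to read. Your mutant could be only half as active, with another kinase keeping division on schedule. If your drug inhibits that one too, the clones may seem unprotected or even hypersensitive.

Start with the enzyme. Without inhibitor, measure how well mutant and wild type phosphorylate a separate substrate, correcting for enzyme amount. Autophosphorylation can conceal a defect, and ATP consumption lumps the two reactions together. Compare several resistant substitutions and use whichever best preserves activity.

Then identify likely backups among paralogs and coexpressed members of the pathway. Assay your inhibitors against them, giving priority to kinases with small gatekeepers.

Now run complete curves on wild type and independent clones with your drug and three companions. A selective backup inhibitor asks whether the clones depend more on that kinase. A second target inhibitor, which the mutant must resist and which must spare the backup, looks for resistance without that complication. These two matter most. The third is an unrelated drug, which detects broad changes in sensitivity.

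For every compound, take R = EC50(mutant)/EC50(wild type) in each independent experiment and build a confidence interval on the log scale. You need enough repeats to distinguish a 1.5-fold change.

If R clearly exceeds one only for target inhibitors, you have support for your mechanism. If it falls below one, suspect greater reliance on something else your drug hits. Hypersensitivity to the backup inhibitor, with none to the sparing or unrelated drugs, supports compensation. A value around one from a weakened enzyme could reflect either another target or cancellation.

Follow up unclear outcomes by measuring substrate phosphorylation in treated cells and testing whether restored kinase activity abolishes hypersensitivity. Steady backup transcript levels cannot rule compensation out.

This explanation comes from pharmacology on just one kinase, without demonstrated cellular resistance. Even if it fits your cells, it exposes a confounded test and leaves on-target action unproven.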